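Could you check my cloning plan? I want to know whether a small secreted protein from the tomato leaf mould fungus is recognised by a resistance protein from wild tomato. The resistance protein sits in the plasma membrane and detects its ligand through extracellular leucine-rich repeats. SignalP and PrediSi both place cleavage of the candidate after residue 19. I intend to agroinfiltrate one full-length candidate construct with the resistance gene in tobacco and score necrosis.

Go ahead with the full-length construct. Choosing where to start an effector becomes a problem when the receptor is inside the cell. There, people remove the signal peptide to keep the protein in the cytoplasm, and an overlong prediction can make them remove essential residues too. That calls for comparing full length with several truncations.

Your receptor detects its ligand outside the cell. The candidate therefore needs a functional signal peptide to reach it, and the plant will do the cutting. You have no deletion boundary to choose, and versions lacking the peptide would end up in the wrong compartment.

Clone the spliced coding sequence from its own start codon through its stop. Infiltrate separate patches with candidate plus receptor, candidate plus empty vector, and receptor plus empty vector. Include a known extracellular effector and its receptor to show that the leaves can respond. Keep the total bacterial density equal and repeat on independent plants. Consistent necrosis with the pair, and none with either partner alone, supports recognition.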